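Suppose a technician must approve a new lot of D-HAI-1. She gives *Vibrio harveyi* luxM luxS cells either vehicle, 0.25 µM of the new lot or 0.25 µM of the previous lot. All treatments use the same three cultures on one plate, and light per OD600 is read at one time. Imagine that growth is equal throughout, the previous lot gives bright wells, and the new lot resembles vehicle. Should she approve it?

**1. When would dim wells be poor evidence against a lot?**

They are poor evidence when the cells barely respond to good HAI-1 by itself. This is true of at least one luxM luxS strain in mid-exponential growth in AB medium. Its light with HAI-1 is about a thousandfold below that with equimolar AI-2, even though HAI-1 roughly doubles the effect of low AI-2. Different labs get different results, so someone with untested cells should try each signal separately and together at a set read time.

**2. Which fact settles the matter here?**

The previous lot gives bright wells without added AI-2. It shares the cultures, dose, plate and read time with the new lot, so her own control shows that working HAI-1 is sufficient under these conditions.

**3. What should she do?**

She should take the comparison at face value. No AI-2 supplement is needed to interpret it, and the fault lies with the new material or the solution made from it. She should withhold approval, prepare a fresh solution, and request a replacement if that is also dim.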